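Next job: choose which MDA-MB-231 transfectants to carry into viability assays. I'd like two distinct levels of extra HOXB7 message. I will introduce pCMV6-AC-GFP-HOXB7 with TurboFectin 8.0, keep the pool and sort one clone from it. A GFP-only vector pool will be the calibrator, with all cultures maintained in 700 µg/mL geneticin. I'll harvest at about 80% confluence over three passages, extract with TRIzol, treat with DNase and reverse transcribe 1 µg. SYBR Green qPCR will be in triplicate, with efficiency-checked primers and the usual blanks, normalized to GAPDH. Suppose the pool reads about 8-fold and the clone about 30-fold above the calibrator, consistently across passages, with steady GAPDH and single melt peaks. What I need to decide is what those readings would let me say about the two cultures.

Relative qPCR reports HOXB7 message per unit of GAPDH message, divided by the same ratio in the calibrator. Primers within the coding sequence count endogenous and vector transcripts together. With efficiencies near 100%, 8-fold is about 3 cycles and 30-fold about 4.9, so the cultures sit nearly 2 cycles apart, well beyond the few tenths of a cycle typical of replicate scatter. DNase treatment and clean no-RT blanks exclude a meaningful contribution from vector DNA.

Could transfection, GFP or geneticin have shifted endogenous HOXB7 in the calibrator? All three cultures share those treatments, so any such effect is part of the background I want to compare against. A shifted calibrator would also rescale both readings equally, leaving the clone-to-pool ratio untouched. It does not affect this choice.

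The readings would therefore let me say that both cultures overexpress HOXB7 mRNA relative to the vector control, that expression is stable over the three passages tested, and that the clone carries roughly 3.75 times as much as the pool. The pool's value is an average across its cells, while the clone's describes one selected lineage. Those are the two distinct message levels I wanted.

I will carry both into the viability assays, with the pool as the moderate expresser (about 8-fold), the clone as the high expresser (about 30-fold) and the GFP-only pool as the control, all at matched passage and under the same selection.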